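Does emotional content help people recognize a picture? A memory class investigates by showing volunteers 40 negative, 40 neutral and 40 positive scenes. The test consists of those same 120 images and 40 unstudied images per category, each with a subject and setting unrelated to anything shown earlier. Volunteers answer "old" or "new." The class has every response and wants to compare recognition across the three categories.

Keep the old/new judgments and analyze them with standard signal detection measures.

**1. What should the class calculate?**

For each volunteer and category, calculate d′ = z(hit rate) − z(false alarm rate), using that category's unstudied images for false alarms. Adjust rates of zero or one by a consistent rule. Compare categories with a repeated-measures analysis, and check arousal ratings before crediting any difference to valence.

**2. When would two response options be inadequate?**

They fall short when the aim is to measure discrimination of lures that resemble studied images. Someone may call a lure "new" after noticing a change or after failing to retrieve the original. Separating these routes calls for a "similar" option, scored as P(similar | lure) − P(similar | unrelated image), which can even reverse the category ranking.

**3. Does that concern apply here?**

It does not, because every unstudied image is unrelated to the study set. Such an image has no original to retrieve and no alteration to notice. "New" is simply a correct rejection, and d′ answers the class's question.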